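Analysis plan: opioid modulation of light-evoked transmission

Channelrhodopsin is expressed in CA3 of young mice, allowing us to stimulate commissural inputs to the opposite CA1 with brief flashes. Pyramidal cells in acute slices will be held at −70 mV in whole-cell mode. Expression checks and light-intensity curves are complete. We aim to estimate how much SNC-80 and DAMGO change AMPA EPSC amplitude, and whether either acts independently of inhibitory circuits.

The primary analysis will use cells recorded with 100 µM pipette spermine under GABA-A and NMDA blockade. Ordinary internals drain polyamines from the postsynaptic cell, however its inputs are stimulated. EPSCs can then double or more and level off, masking drugs that apparently work by relieving polyamine block, including δ agonists and tianeptine.

Acquisition will begin at break-in. For every cell, we will report the mean EPSC at minutes 10–15 divided by the mean over the opening 30 seconds. Values near one will indicate stability, whereas a late plateau alone will not. The outcome will be amplitude after 10–20 minutes of drug divided by predrug amplitude.

Because laboratories disagree about these effects, spermine-free cells will be interleaved and both ratios compared between internals. A null result in that group will not count as evidence for an interneuron-only mechanism.

Direct µ enhancement is especially uncertain, as some agonists produce only disinhibition with native polyamines preserved. DAMGO will therefore also be assessed in field recordings with and without GABA-A blockade. Enhancement lost under blockade will suggest disinhibition.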